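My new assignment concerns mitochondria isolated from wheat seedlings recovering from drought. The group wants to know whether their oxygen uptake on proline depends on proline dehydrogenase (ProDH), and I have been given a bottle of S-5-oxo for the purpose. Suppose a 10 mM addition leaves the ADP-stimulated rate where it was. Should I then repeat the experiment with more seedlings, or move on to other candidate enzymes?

I could not justify moving on, because I would have no evidence that ProDH had been blocked. In isolated mouse mitochondria given 5 mM proline, that dose inhibits liver respiration and does nothing detectable in kidney, though ProDH drives both. Wheat may or may not share the problem, and identical repeats would not tell me.

A useful repeat needs tetrahydro-2-furoic acid (THFA). It works in both mouse tissues, so I will try it first without assuming that it works in plants.

Using three preparations and fresh, pH-matched stocks, I will compare vehicle, 10 mM S-5-oxo and THFA titrated to 10 mM. Proline at our working concentration will be the only fuel, with separate succinate runs to expose nonspecific effects.

If only THFA inhibits strongly while sparing succinate respiration, I will discard the S-5-oxo negative. If neither inhibits, I will measure ProDH activity directly with and without each compound. I will pursue other enzymes only if respiration persists while ProDH is nearly completely blocked under the same conditions.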